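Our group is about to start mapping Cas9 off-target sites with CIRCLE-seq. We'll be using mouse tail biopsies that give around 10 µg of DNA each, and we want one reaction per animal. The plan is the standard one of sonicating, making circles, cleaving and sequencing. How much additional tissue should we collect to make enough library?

You probably need none if you change how you fragment the DNA. Sonication nominally takes 25 µg to make one reaction's 250 ng of circles, and it can deliver much less. Tail DNA fragmented enzymatically with KAPA HyperPlus gets there from as little as about 3.5 µg. Run that much spare DNA through the kit workflow, aiming for 300 bp fragments, and measure the circles. If they total under 250 ng, look over fragment size and ligation, then scale the input to 250 ng divided by the recovered fraction. Otherwise, go straight ahead with your existing biopsies.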